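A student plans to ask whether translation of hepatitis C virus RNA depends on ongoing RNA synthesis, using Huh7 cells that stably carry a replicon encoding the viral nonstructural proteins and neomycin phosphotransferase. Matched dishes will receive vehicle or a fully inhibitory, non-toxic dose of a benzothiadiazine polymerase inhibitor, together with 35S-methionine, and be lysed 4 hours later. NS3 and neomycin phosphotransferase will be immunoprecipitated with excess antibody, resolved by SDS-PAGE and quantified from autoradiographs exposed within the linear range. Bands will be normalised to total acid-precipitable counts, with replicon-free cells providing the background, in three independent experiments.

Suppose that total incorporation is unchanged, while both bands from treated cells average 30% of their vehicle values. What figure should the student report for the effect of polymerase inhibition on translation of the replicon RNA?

The main thing to weigh is that band intensity reflects both how much replicon RNA is present and how well it is translated. Once the polymerase stops, decaying RNA is no longer replaced, so labelling could fall with no change in translation per molecule.

The timing limits this effect, however. Replicon RNA typically declines with a half-life of roughly ten hours or more after replication is blocked. At ten hours, about 76% would remain at lysis, and because label accumulates from the moment the drug is added, the relevant average over the four hours is about 87%. Reaching 30% through general RNA loss alone would require a half-life under an hour, which is implausible here. A small, short-lived pool of new RNA might do most of the translating, but that would itself be a dependence of translation on ongoing synthesis.

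Faster destruction of the labelled proteins could also weaken the bands. However, a polymerase inhibitor would have to make two unrelated proteins very unstable within hours, and there is little reason to expect that. Their matching decline, with total incorporation unchanged, points to reduced output from their shared RNA.

The student should report that polymerase inhibition reduced replicon protein synthesis by about 70%, to 30% of vehicle, averaged over the four-hour labelling period, with the spread from the three experiments. This supports the conclusion that translation depends substantially on ongoing RNA synthesis. A figure expressed per RNA molecule would need replicon RNA measured in parallel dishes, but my rough estimate is that it would move the reduction only to about 65%, leaving the conclusion intact.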